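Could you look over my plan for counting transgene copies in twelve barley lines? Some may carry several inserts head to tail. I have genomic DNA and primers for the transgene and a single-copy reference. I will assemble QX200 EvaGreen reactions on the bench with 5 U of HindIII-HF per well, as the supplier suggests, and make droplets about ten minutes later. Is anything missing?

People usually let the enzyme work during setup, but HindIII-HF may barely cut in this mix at room temperature. Joined inserts would share a droplet and count once. Evidence is limited, so test your conditions. Hold 22 µL reactions containing supermix, 5.5 U of enzyme and 140 ng of barley DNA for 15 minutes at room temperature or 37 °C. Run a gel alongside uncut DNA and a conventional digest. Adopt whichever condition matches the digest's smear, probably 37 °C, before making droplets. Then confirm one multicopy line against predigested DNA.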